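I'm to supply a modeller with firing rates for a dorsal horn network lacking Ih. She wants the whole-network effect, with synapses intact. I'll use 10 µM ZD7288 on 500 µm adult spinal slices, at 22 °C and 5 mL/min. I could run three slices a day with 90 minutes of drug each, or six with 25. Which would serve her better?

Ordinarily I'd fret about separating direct effects from lost input, but she wants both included.

The six-slice option buys numbers by closing the observation early. Where a response develops gradually, that makes it look weak or absent, however many replicates I collect. Toads given an hour to choose between clean and pesticide-treated ground can appear not to care, though over a day they plainly avoid the pesticide.

Twenty-five minutes would be my version of that hour. I'd label the rates "without Ih" while some current remained, and her model would understate its contribution.

So I'll run three a day. ZD7288 at this dose can take 70–90 minutes to remove nearly all Ih from thick, cool slices, probably partly because deep cells are slow to receive it. I'll take rates from minutes 85–90 and run vehicle for just as long. Flat firing won't prove that the current has gone, so I'll also measure its decline in a few clamped neurons, matching depth, temperature and flow, and lengthen the exposure if block is still climbing.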